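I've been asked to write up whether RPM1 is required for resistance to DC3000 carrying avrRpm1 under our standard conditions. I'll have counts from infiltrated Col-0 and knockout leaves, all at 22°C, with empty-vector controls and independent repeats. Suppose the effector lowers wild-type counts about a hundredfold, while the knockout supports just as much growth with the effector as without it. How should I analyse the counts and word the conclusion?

The usual approach is to compare knockout and wild type at one temperature, and its flaw is that a backup can conceal an important gene. That happens with RPS4 in Col-0, whose infiltrated knockout resists normally at 22°C but is fully susceptible at 24°C. Results on that shift differ between labs, and it isn't established for other receptors. If my knockout remained resistant, I'd check for myself by adding a warmer temperature at which wild type still resisted.

Here, though, the knockout grows as many bacteria with the effector as without it. No protection remains that could be masking the gene's loss, and wild type shows that the assay works. One temperature answers the question, so I can proceed normally.

First, I'll express the counts per unit leaf area and take their base-ten logarithms. I'll check the starting counts to make sure the groups received comparable inocula.

Second, within each repeat and genotype, I'll subtract the mean log count with avrRpm1 from the mean log count with empty vector. That gives protection, which would be about two logs for wild type and about zero for the knockout.

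Third, I'll subtract knockout protection from wild-type protection to get the gene's contribution. Using each genotype's own empty-vector control keeps any general difference in bacterial growth out of that figure.

Fourth, I'll summarise the contribution across the independent repeats with a confidence interval, and plot all four groups so that readers can see the knockout's two treatments overlap.

Finally, I'll state the accession, temperature and inoculation method beside the result. My claim covers our standard conditions, which is what I was asked about.

Given those counts, I'll write that RPM1 is required for this resistance in infiltrated Col-0 at 22°C, and I won't book a second chamber.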